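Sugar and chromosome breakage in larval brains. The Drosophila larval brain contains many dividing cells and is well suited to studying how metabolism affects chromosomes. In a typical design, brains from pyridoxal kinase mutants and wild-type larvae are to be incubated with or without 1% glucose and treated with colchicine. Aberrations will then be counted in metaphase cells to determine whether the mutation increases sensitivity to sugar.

Uniform colchicine treatment does not ensure uniform arrest. In glucose, about two fifths of mitotic cells in dPdxk¹ brains retain spindles. Other alleles may or may not behave alike, so examine every group.

Incubate brains for four hours at 25°C in 2 mL of 0.7% NaCl with 10% fetal bovine serum, with or without glucose. Add colchicine to 10 µM for the last 90 minutes and fix. Look for anaphases, and count mitotic cells with spindles in parallel brains immunostained for tubulin.

Two additives each roughly halve the resistance. Pyridoxal phosphate at 1 mM also strongly suppresses sugar-induced breakage, which restricts it to rescue controls. Tyrosine at 1.7 mM does not detectably change breakage, although limited evidence leaves room for a modest shift. It improves spindle loss but is not known to improve counting accuracy.

When no spindles survive, keep the standard treatment. When they do, give every group tyrosine throughout the incubation, and confirm against brains without it that breakage remains similar.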